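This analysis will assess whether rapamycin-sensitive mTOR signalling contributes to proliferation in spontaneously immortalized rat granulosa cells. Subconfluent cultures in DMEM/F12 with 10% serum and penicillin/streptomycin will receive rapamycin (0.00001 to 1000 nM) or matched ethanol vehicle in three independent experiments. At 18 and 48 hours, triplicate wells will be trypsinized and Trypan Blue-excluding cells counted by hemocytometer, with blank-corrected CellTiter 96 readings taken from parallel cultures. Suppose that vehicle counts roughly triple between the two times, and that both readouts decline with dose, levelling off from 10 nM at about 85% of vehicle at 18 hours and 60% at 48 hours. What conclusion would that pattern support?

A tripling over 30 hours gives vehicle cultures a doubling time of about 19 hours. At plateau doses, cell number rises by 3 × 0.60/0.85, or about 2.1-fold, giving a doubling time near 28 hours. Net growth rate is therefore roughly a third lower. That same slowing, applied from the start, predicts about 81% of vehicle at 18 hours, close to the supposed 85%, so the widening gap needs no increase in drug sensitivity.

Rapamycin can reduce cell size and metabolism, lowering the tetrazolium signal per cell. However, direct counts fall by the same proportion, so this contributes little here. Cell death could also reduce net growth, and viable counts alone cannot exclude it. It would require a sustained loss of roughly 1% of cells per hour, which is less likely in 10% serum than rapamycin's usual slowing of G1 progression.

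The pattern supports the conclusion that rapamycin-sensitive mTOR signalling, most plausibly through mTORC1, contributes to proliferation in these cells, while substantial proliferation continues at saturating doses. The plateau from 10 nM fits a specific, saturable action. It does not show that the remaining growth is independent of mTOR, because rapamycin leaves some mTOR outputs active.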